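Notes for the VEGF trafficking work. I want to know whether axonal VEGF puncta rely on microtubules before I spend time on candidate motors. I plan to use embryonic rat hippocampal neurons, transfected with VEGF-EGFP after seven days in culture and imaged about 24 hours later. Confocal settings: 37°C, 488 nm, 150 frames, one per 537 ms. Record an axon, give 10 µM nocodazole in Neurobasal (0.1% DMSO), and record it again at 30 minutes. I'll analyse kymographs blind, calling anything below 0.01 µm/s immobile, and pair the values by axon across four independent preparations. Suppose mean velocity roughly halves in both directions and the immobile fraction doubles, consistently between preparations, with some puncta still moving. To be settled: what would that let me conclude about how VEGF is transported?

Following the signal, I expect VEGF-EGFP to enter the secretory pathway and travel down the axon in vesicles. Some will be secreted or quenched in acidic compartments, so I score only what stays visible. Could moving puncta drain away and leave stationary ones overrepresented? Nocodazole disturbs Golgi supply, but that is unlikely to halve speeds in both directions within 30 minutes. I would check velocity among moving puncta separately, since extra zeros also lower the mean.

Could handling stall them instead? Each movie lasts only about 80 seconds, 0.1% DMSO is usually well tolerated, and a half-hour wait at 37°C is mild. These would need to halve transport consistently, which is unlikely in healthy, unbeaded axons at ordinary laser power. A vehicle-only pair would be cheap confirmation.

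At the final step, my threshold corresponds to about 0.8 µm per movie, which is resolvable. Surviving movement is expected because many axonal microtubules are stable and resist brief nocodazole treatment.

I would conclude that axonal VEGF-EGFP transport depends substantially on microtubules in both directions, which justifies testing kinesins for anterograde movement and dynein for retrograde movement. The result wouldn't identify a specific motor or show that the remaining movement is microtubule-independent.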